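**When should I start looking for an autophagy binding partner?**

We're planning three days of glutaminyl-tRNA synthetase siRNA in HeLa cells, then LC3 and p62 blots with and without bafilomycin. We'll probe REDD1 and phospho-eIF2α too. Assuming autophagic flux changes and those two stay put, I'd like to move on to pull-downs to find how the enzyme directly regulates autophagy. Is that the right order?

Check protein synthesis first. In U2OS cells, this knockdown leaves only about 30% of normal synthesis while both your markers look fine, and HeLa may do likewise. The quiet eIF2α signal might reflect insufficient uncharged tRNA to activate GCN2.

On day three, give a two-hour [³⁵S]methionine/cysteine pulse in full medium. Normalize acid-precipitable counts to protein, subtract a cycloheximide blank and compare with non-targeting siRNA. Should synthesis drop, try three days of cycloheximide titrated to the same deficit and see whether flux changes similarly. Hold the pull-downs until you have that answer.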